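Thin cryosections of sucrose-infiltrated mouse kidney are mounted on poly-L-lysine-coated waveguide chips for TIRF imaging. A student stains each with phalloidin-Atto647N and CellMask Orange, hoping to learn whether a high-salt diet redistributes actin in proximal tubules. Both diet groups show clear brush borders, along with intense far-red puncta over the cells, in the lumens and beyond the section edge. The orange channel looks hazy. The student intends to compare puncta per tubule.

**Question 1. Would that count measure actin redistribution?**

It probably would not. Phalloidin paired with CellMask leaves dense deposits of actin label on waveguides, whereas phalloidin by itself does not. Excitation peaks at the surface and reaches only about 150 nm, making such deposits prominent. Atto647N stickiness is a poor explanation, because the Atto565 conjugate behaves likewise. The student can still interpret the brush borders, but should exclude the scattered puncta and call them probable co-staining artifacts.

**Question 2. How should the kidneys be prepared for measurement?**

Above all, the stains belong on adjacent sections on separate chips. Clear the sucrose-methylcellulose, which masks binding sites, with three 10-minute PBS washes at 37 °C. Revisit this wash first if staining varies; 20 minutes at 0 °C suits some preparations.

Incubate one chip in roughly 1:100 phalloidin and its partner in 1:2,000 CellMask, each in PBS at room temperature for 15 minutes. After two 5-minute washes, label the nuclei on both with 1:500 Sytox Green for 10 minutes, wash twice again and mount.

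The orange haze arises because CellMask binds the chip. Illuminate through the waveguide until the background outside the tissue reaches a plateau, and then record. What remains in the tissue is usually steady for more than five minutes. Quantify actin on the phalloidin chip and match tubules by their nuclei, without attempting fine colocalization.

**Question 3. How can the student test this explanation?**

A test is worthwhile, since the evidence is thin and neither the mechanism nor the size of the bias is known. The student should compare phalloidin-only and doubly stained sections under identical settings, expecting the former to show brush borders beside clean waveguide. If it still has puncta, something else is responsible. An empty chip given both dyes would not settle the matter, because either dye might be sticking independently.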